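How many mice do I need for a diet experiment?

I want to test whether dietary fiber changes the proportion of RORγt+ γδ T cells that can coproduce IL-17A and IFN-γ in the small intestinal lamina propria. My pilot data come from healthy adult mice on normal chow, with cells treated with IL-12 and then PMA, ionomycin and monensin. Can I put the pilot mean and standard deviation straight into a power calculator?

Staining frequencies arise from whichever cells your stimulus manages to induce. Here IL-12 brings out fewer coproducers than IL-23, so your baseline is probably low. Redo the pilot before calculating. Culture at 37°C with mouse IL-23, 40 ng/mL, for 3 hours, and only then add monensin (GolgiStop, 1 µL/mL), PMA (50 ng/mL) and ionomycin (750 ng/mL) for 3.5 more. Don't drop priming, or IFN-γ will nearly vanish. The gap's size isn't well established, so keep paired IL-12 wells at 20 ng/mL, but base your calculation on the IL-23 mean and spread.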